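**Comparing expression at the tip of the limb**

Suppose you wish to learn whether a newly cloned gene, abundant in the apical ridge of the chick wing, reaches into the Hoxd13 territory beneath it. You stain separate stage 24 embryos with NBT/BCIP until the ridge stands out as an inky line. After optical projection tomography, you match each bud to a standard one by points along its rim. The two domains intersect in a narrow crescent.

A stain that makes a good photograph can make a poor map. The inky deposit blocks the tissue's own fluorescence, so the rim disappears from the image that guides registration. Although intuition suggests that its signal should then be displaced outward, it ends up within the mesenchyme. A crescent can thus appear where no cell expresses both genes.

The best remedy is to keep the ridge visible. Detect abundant ridge transcripts with a peroxidase-conjugated antibody and fluorescent tyramide, in embryos fixed without glutaraldehyde. Develop other probes only as far as leaves the anatomy intact. Fit a thin-plate spline between each bud's anatomy and the standard, check the fit, and then warp the signal.

Support for this remedy is only qualitative, and some false overlap persists. Measure yours by mapping two markers known to lie on opposite sides of the tissue boundary. A crescent of similar thickness tells you nothing about coexpression. Since some genes really do occupy both layers, decide the matter with sections or a doubly labelled wing.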